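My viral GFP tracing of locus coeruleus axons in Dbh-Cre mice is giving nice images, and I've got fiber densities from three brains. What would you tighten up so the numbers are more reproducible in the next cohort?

The biggest gain usually comes from controlling how many locus coeruleus neurons you label, and which ones. Keep the virus lot, titer, volume and survival time fixed, and level the skull carefully, since small tilts matter this far caudally. Count GFP and TH double-positive somata throughout the nucleus, and set exclusion rules beforehand for misses or spread to neighboring noradrenergic groups. Report raw density alongside density per labeled neuron.

Next, standardize the measurement. Stain for GFP in balanced batches, use identical section thickness and confocal settings, and sample three or four atlas-matched sections per region. Define regions on the counterstain, including cortical layers, before looking at the fibers. Measure skeletonized axon length per volume, which depends less on brightness than intensity or area fraction does. Use your three existing brains to settle the segmentation settings, check them against a few hand-traced fields, then lock them and analyze blind.

Treat the mouse as the unit of analysis. Six to eight animals, balanced for sex, is a reasonable start, with more if you want to compare sexes. Add a Cre-negative injection to measure leak and background.

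It's also worth costaining each measured region for the norepinephrine transporter. The fraction of transporter-positive fibers carrying GFP helps you tell whether a low value reflects sparse innervation or incomplete labeling. Check the reverse too, especially in sparse or unexpected targets, since leak may label some nonnoradrenergic axons even when most green somata are TH positive. Report GFP-only fibers separately as unconfirmed.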